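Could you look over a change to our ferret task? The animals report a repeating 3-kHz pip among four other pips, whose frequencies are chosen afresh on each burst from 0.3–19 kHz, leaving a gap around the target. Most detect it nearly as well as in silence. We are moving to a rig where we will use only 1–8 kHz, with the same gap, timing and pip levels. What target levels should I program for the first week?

Allow for thresholds about 20 dB higher. Tighter packing explains only around 4 dB, but confining random pips to three surrounding octaves can stop the target standing out, even with your gap intact. Your best animals could lose most, making the group more alike. Estimate each new threshold using four pips within a third of an octave of 3 kHz, at unchanged level and timing, and start above that. The allowance comes from limited human evidence, so check it by interleaving both ranges on the old rig before moving.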